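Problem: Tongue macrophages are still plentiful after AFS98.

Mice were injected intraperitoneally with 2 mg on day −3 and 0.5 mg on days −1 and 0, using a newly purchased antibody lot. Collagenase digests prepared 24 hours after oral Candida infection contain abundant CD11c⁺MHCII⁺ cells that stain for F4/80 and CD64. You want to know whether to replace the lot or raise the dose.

Likely cause: The antibody may be working normally. Unlike macrophages in many organs, the tongue's Langerin⁻ CD11c⁺MHCII⁺ phagocytes remain near control numbers under these conditions. The population that disappears is the Langerin⁺ dendritic cells.

Remedy: Check those cells before changing the treatment.

1. Include trypsin, since routine digests can miss intraepithelial cells. Remove muscle, mince, and incubate with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I at 37°C for 45 minutes. Strain, omitting any gradient.
2. Plot Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ cells. CD64 cannot establish macrophage identity here, because Langerin⁺ dendritic cells also stain brightly.
3. Distinguish incoming monocytes with Ly6C and CCR2, as their recruitment continues.
4. Compare bead-based counts with infected, isotype-treated animals, since infection itself reduces Langerin⁺ numbers.
5. Accept the lot if Langerin⁺ cells are largely gone, preferably in epithelial sheets too. Investigate the antibody and injections if they persist.

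Limits: This pattern has little replication and does not rule out modest macrophage loss. Recount every subset if you extend dosing.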